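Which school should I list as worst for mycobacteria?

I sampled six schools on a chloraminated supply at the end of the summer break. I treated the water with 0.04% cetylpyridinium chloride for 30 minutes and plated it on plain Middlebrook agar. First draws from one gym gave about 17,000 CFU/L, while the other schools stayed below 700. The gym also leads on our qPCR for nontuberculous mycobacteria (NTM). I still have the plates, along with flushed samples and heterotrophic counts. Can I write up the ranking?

Best answer: Identify the colonies first. Cetylpyridinium chloride only thins out competing bacteria, and in stagnant water enough can survive to take over antibiotic-free agar. Your gym plates could be under 10% NTM while cleaner taps give 75% or more. The qPCR agreement cannot settle this, because stagnation can raise NTM and competitors together.

Your heterotrophic counts are the better warning. Thousands of CFU/mL are suspicious and under about 200 is reassuring, although neither is a validated cutoff.

Randomly pick at least 10% of each sample's colonies, and more if NTM prove rare. Run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Check unidentified isolates by acid-fast staining or sequencing, and list failed subcultures separately. For each first draw and each flushed sample, calculate:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

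Report both counts and the number analyzed, then rank again. If the gym drops while its qPCR is high, flag its culture as compromised, since competitors can hide real NTM.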